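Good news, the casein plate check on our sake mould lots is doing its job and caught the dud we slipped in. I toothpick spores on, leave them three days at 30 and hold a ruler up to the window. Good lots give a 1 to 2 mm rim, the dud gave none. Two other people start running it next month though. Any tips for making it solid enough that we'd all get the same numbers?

The biggest gain will come from how you read the plates, because a ruler error of half a millimetre is a large share of a 1 to 2 mm rim. Photograph them from underneath at a fixed distance, with the same lighting and a ruler level with the agar. In ImageJ, measure colony and clear zone diameters in two directions, and take half the average difference as the rim.

Next, replace the toothpick with a 5 µl spot of about a million spores per ml in 0.05% Tween 80. A fixed weight of starter in a fixed volume will do if the lots are similarly formulated. Pour a measured 20 ml per 90 mm plate on a level bench, since deeper agar gives smaller rims, and keep the casein brand and pH constant. Stay at 30 °C and read at 72 hours, give or take two.

Run triplicates, with a known good lot and your dud every time, both stored as dry, refrigerated aliquots. Repeat any run where either control misbehaves.

Before handing over, write a one-page method with photos marking where the edge is, then have all three of you test the same six coded samples. Agreement within about half a millimetre is a sensible target. I'd still report pass, fail or retest, because rims this narrow won't reliably rank good lots.

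If you can't agree and results can wait, try bagging the three-day plates and holding them at 4 °C for seven days. Koji mould grows over its own halo, and cold stops the colony while secreted enzyme keeps digesting, so the rims should widen. Check that this separates your good lot from the dud more clearly before adopting it for every run.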